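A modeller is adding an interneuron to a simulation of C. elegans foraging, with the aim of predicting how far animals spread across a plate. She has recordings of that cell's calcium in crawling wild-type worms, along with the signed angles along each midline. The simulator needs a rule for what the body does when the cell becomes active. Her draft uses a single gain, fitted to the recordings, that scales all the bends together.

A crawling posture θ is a travelling wave plus a turning shape. Their sizes tend to trade off, so a single gain can show no change while steering changes substantially.

A travelling wave combines two fixed shapes, approximated by the first two principal components of pooled postures. Hence the wave is u = (θ·e₁)e₁ + (θ·e₂)e₂, leaving θ − u for turning. The rule therefore needs two gains. Estimate them by averaging Σ|uᵢ| and Σ|θᵢ − uᵢ| around calcium peaks during forward travel, and dividing each by its pre-peak baseline.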